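A passing norfloxacin screen can hide levofloxacin resistance in Staphylococcus pettenkoferi

Clinical laboratories screen staphylococci with a norfloxacin disc and infer that a zone of at least 17 mm rules out levofloxacin resistance. In S. pettenkoferi, that inference is unsafe. The screen agrees with the levofloxacin minimum inhibitory concentration (MIC) for most isolates, but zones in this species are typically around 36 mm, and resistant isolates can pass comfortably with zones in the low to mid 20s.

Measure the levofloxacin MIC directly, which catches the resistance the screen misses at the cost of one MIC per isolate. Identify the species by MALDI-TOF, subculture twice on trypticase soy agar with 5% sheep blood at 37°C for 48 hours, and prepare a 0.5 McFarland suspension in 0.9% NaCl. Run broth microdilution alongside the norfloxacin disc test on Mueller-Hinton agar, recording the actual zone diameter. Read MICs above 1 mg/L as resistant, and those above 0.001 up to 1 mg/L as susceptible at increased exposure. When an isolate passes the screen but is resistant by MIC, a levofloxacin gradient strip is a workable way to recheck.

Fluoroquinolone resistance builds stepwise through parC and gyrA mutations, and zone size depends on species, growth rate and inoculum. One possible explanation for the misses is that this species gives such large zones that a resistant isolate can lose considerable diameter and still clear the genus-wide cutoff. Another is that norfloxacin poorly detects certain lower-level or mutation-specific resistance in any staphylococcus, in which case zones might not always shrink noticeably. Direct MIC testing works under either explanation.

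A passing zone well below the usual size is a warning, but zone size is not a validated way to choose which isolates need an MIC.

These misses occur in European clinical isolates tested with Bio-Rad discs under EUCAST v15.0. With other disc brands, assume the same precaution is needed. Ciprofloxacin and moxifloxacin are untested here, so test them directly too if they are needed for this species. For other staphylococci, keep following the standard screening guidance.

By default, base every levofloxacin report for S. pettenkoferi on a measured MIC, whatever the norfloxacin zone.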